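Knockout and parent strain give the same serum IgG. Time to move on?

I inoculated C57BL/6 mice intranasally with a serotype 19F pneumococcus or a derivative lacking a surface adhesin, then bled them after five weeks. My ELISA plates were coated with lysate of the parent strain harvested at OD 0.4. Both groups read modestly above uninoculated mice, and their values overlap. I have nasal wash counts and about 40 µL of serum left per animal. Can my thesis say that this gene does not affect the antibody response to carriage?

Best answer: Retest that serum on biofilm and broth lysates side by side first. Your mice encountered bacteria living in aggregates and biofilms, which express a different protein mixture from cells at OD 0.4. If the knockout induces less antibody to biofilm antigens, your present plates could miss the loss.

Start by checking that the parent makes a good biofilm. Wash and dry a 24-hour culture, stain with 0.1% crystal violet, rinse, elute in acidified ethanol, and measure absorbance at 595 nm. If it performs poorly, include a strong former, or you will gain little. Both mouse groups must be tested on the same wild-type preparations.

For the biofilm, make a 1:100 dilution in Todd-Hewitt with 0.5% yeast extract and incubate it undisturbed in a 100 mm polystyrene dish (24 hours, 37°C, 5% CO₂). Pour off the medium, give it two gentle PBS washes, recover the layer in 1 mL PBS, and spin it down. Alongside it, harvest broth cells at OD 0.3–0.5.

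Treat both pellets with Tris-buffered saline containing 1% Triton X-100, deoxycholate, and SDS at 37°C until they clear. Quantify by BCA and compare loading on a stained gel. Coat each at 2 µg/mL in PBS overnight at 4°C, with minimal, matched detergent. Try serum dilutions around 1:1,000 to avoid saturation, then run every mouse on both. Naive sera should remain low on each.

Plot both readouts and calculate (biofilm signal − background)/(broth signal − background) per mouse, remembering that this becomes erratic when broth readings approach background. A deficit appearing only on biofilm lysate suggests that your original coating hid it. Check your nasal counts in case the knockout simply colonized less, and assess capsule's share with an unencapsulated derivative.

You may still find no difference. The evidence here is narrow, and even biofilm-defective mutants can induce normal reactivity. A null on both coatings would be much easier to defend.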